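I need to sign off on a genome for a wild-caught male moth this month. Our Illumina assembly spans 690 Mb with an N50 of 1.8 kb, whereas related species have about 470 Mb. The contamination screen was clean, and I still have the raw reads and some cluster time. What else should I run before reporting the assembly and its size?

The usual next move is to run BUSCO and accept the size if few genes are duplicated. That can mislead here, because redundant copies on such tiny contigs may register as fragmented or missing. An outbred moth's assembly can disintegrate into overlapping allelic pieces, adding something like 50% to its span while dropping parts of the genome.

Spend your cluster time as follows.

1. Fit the reads' k-mer histogram to obtain genome size, heterozygosity, and expected coverage.
2. Build alternatives with slightly different k-mer sizes and steps. Even the smallest adjustment can change the outcome completely.
3. Most importantly, map the reads to each build, deduplicate, and measure depth and SNPs per assembled base.

If the 690 Mb build exceeds the predicted size and falls short on both measures, reads are probably being shared out between separated alleles. A truly larger genome should match the predictions. Patches that run high on both suggest collapsed copies.

Report a contiguous build that fits the histogram. Trimming the present one to 470 Mb would leave its missing sequence missing.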